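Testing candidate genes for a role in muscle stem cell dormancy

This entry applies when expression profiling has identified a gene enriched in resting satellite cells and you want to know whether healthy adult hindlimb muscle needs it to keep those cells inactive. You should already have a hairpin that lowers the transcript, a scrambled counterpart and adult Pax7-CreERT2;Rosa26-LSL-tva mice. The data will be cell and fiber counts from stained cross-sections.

Deliver concentrated RCAS repeatedly through the bloodstream, and never injure the muscle. The vector infects dividing cells best, but this schedule can label enough satellite cells without the activation that injury causes.

1. Run a pilot, because the evidence is limited, other labs have had mixed success and no required titer is established. Use the percentage of all Pax7+ cells that become labeled to choose the dose and number of sections.
2. Administer tamoxifen, so that satellite cells display the TVA receptor.
3. Prepare concentrated targeting and scrambled RCASBP(A) stocks with U6-driven shRNA and CMV-driven mCherry. The fluorescence identifies which cells received a hairpin.
4. After a three-day wait, inject the tail vein once daily for three days. This is the critical step, since it gives repeated chances of infection without putting a needle in the muscle.
5. Supply EdU during dosing, because a cell resting at harvest may have been cycling when infected. Also inject TVA-negative mice to reveal background.
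6. Inspect a subset at 72 hours. Fibers should lack mCherry, which lets you attribute later signal to fusion.
7. Harvest three weeks after the last dose and fix immediately, since dissection also activates cells. Image mCherry and laminin alongside Pax7 or MyoD.
8. Score mCherry+ single cells in each mouse. Scrambled controls should be over 95% Pax7+ and under 5% MyoD+, a quiet baseline against which activation stands out. If control MyoD is high, look for unintended damage.
9. Across entire sections, calculate activation index = mCherry+ fibers ÷ mCherry+ single cells. This includes cells that have already fused and partly offsets differences in infection. Expect a few labeled fibers even in controls.

Read increases in both MyoD and the index as loss of quiescence. Total Pax7 counts can miss this change. Labeled cells may be a subpopulation, so use a conditional knockout when the claim must cover every satellite cell.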